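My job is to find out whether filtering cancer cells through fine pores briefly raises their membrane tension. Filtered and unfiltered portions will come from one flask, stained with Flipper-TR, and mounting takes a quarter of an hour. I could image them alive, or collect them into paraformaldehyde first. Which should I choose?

Culture-to-culture differences in lipid composition are the usual worry, but a single flask disposes of those.

What remains is my reluctance to measure something after killing it. Detectors often need much less than an intact specimen. Vesicles disrupted with Tween-20 still register in assays for two surface proteins, probably because their fragments carry both. If packing differences similarly outlast my cells, keeping them alive merely lets them relax, and I'd wrongly call filtration harmless.

Flipper-TR differences can indeed withstand paraformaldehyde when prestained cells are caught still stretched, although filtration is an untested stimulus. I'll stain at 1 µM for 40 minutes at 37 °C, filter, and immediately fix both portions at 4% for 15 minutes. I'll trust a negative only if identically fixed cells swollen in half-strength PBS read above those in full-strength PBS.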